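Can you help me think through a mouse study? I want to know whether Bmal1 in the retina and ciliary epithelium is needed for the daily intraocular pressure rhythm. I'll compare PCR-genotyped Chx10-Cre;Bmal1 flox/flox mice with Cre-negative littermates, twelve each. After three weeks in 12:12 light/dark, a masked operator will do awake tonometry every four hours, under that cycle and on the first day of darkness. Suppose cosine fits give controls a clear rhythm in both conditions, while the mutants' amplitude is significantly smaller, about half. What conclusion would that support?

I'll start with what the Cre transgene does besides deleting Bmal1 where intended. Only the mutants carry it, so any effect of Cre or its insertion travels with the deletion, and Chx10 is also expressed in some hindbrain and spinal neurons. To explain the result, these would have to halve a pressure rhythm on their own. That seems less likely than an effect in the eye, although Cre-positive mice without floxed alleles would test the transgene itself. The more relevant feature is that this driver can be mosaic, and ear or tail PCR says nothing about how completely the ciliary epithelium has recombined. Surviving Bmal1-positive cells would tend to shrink the difference, so they wouldn't undermine a reduction, but they would affect how I read the remaining rhythm.

Then I consider the measurement. Restraint raises pressure, and night readings need some light, which could itself disturb the animals. Retinal Bmal1 loss alters light responses, so these effects needn't cancel perfectly. However, with habituated mice and brief, dim red illumination, I wouldn't expect them to produce a twofold amplitude difference. Awake readings avoid anaesthetic effects, and finding the same deficit in darkness argues against a purely acute response to the room lights. One day of darkness also leaves little time for animals to drift out of phase and flatten the group curve, which individual fits would confirm.

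I would conclude that Bmal1 in the Chx10 lineage, most plausibly in the retina or ciliary epithelium, is needed for the full amplitude of the pressure rhythm, both under a light cycle and on the first day of darkness. I would not claim that it is essential for any rhythm at all. The remaining half could reflect systemic signals or incomplete deletion, which BMAL1 staining would help distinguish. The design also cannot separate retina from ciliary epithelium, or an adult clock function from a developmental role.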